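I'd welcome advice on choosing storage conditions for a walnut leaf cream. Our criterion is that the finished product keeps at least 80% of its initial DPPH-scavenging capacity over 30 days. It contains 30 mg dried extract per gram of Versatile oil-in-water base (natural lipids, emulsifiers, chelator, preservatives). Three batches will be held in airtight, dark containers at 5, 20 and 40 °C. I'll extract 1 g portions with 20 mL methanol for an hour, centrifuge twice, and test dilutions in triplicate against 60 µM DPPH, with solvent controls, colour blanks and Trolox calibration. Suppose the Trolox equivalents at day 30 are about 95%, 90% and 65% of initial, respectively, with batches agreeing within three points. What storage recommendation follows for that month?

Methanol will extract some of the base along with the leaf phenolics, and ingredients such as tocopherols in natural lipids can scavenge DPPH. That would matter if you were crediting the activity to the extract alone. Your criterion, though, concerns the finished product, so any contribution from the base properly counts at both time points and leaves the decision unchanged.

Retention at 5 and 20 °C clears your limit by 15 and 10 points, while 40 °C misses by 15, all well beyond the three-point batch spread. Store the cream airtight and dark at 5 to 20 °C for the month, away from heat. Refrigeration adds a little margin but isn't required.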